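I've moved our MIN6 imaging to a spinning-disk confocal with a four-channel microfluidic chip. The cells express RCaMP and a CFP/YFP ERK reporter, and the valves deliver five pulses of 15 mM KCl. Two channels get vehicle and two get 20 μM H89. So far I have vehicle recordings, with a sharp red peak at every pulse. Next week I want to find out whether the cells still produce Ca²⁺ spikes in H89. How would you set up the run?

Most people would repeat the recording in H89, count the red peaks and finish with ionomycin to show that the sensor works. However, RCaMP can stay flat under H89 while MIN6 cells keep spiking, and ionomycin only shows that it detects a very large rise.

The likely reason is affinity, which a confocal does not change. Occupancy at Ca²⁺ concentration C is about Cⁿ/(Kdⁿ + Cⁿ). Taking n = 2 for illustration, a rise from 50 to 150 nM uses about 2% of the range of an early RCaMP (Kd near 1 μM), but 40% of that of YC-Nano50 (Kd near 50 nM). Build that second indicator into the run.

1. Seed one chip with your ERK reporter and RCaMP cells.
2. Seed a sister chip with cells expressing YC-Nano50 and RCaMP. Leave out the ERK reporter, since it shares CFP and YFP with YC-Nano50.
3. Give each chip vehicle and H89 channels, and use one valve program throughout. Start H89 before the first pulse and include it in both the KCl and wash reservoirs of treated channels.
4. Include buffer-to-buffer switches to measure flow artifacts.
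5. Calculate the background-subtracted yellow/cyan ratio and the red intensity, each normalized to baseline. Confirm that both Ca²⁺ indicators follow all five pulses in vehicle.
6. Score both conditions from YC-Nano50, accepting reversible, pulse-locked rises larger than the switching artifacts.

If only YC-Nano50 responds, report that spikes persist in parallel cells and that RCaMP misses them. If neither responds, check that YC-Nano50 is not saturated at rest before reporting no detectable spikes.

Keep RCaMP for distinguishing larger rises, because YC-Nano50 saturates and buffers Ca²⁺, so matching peaks do not prove matching amplitudes. The evidence for this behavior is limited and uncalibrated, and it excludes neither direct interference with RCaMP nor off-target effects of H89. Your sister chip will show whether spikes are being missed on your instrument.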